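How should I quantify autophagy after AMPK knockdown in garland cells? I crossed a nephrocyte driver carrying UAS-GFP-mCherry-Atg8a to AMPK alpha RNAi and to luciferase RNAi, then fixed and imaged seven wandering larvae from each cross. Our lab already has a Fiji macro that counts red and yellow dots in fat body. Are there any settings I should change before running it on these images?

The standard macro treats red-only dots as flux, but garland cells lack the large vesicles it depends on, and their mCherry is unreliable. They apparently destroy the reporter so quickly that more autophagy leaves less fluorescence. Fewer dots may then pass your threshold in the most active genotype.

Measure GFP across the entire cell instead. Draw outlines at a consistent depth, subtract background from each mean, and average the three brightest representative cells per larva. Divide each larva's value by the mean of the luciferase larvae, and run your statistics on animals. **A result under one suggests increased autophagy, and a result over one suggests a reduction.**

Driver, temperature, UAS count and imaging settings must match, with no saturated cells. Experience with this readout differs among labs, so verify that Tor RNAi dims your cells and Atg5 RNAi brightens them.

Because AMPK also influences growth and protein synthesis, check that the knockdown leaves plain GFP unchanged, and back up any important difference with electron microscopy.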